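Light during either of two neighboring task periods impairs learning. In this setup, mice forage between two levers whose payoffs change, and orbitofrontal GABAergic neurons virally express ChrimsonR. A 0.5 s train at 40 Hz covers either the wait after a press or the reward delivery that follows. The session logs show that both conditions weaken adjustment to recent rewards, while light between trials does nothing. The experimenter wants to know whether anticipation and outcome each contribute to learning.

A possible cause is that inhibition from the wait persists through reward delivery. Cortical firing can recover much later than opsin closure and GABA-A decay would predict, especially after fast trains. A clean intertrial control cannot exclude this, and a light ramp meant to reduce rebound may not remove it.

To check, place an optrode in awake mice with the same expression time. Collect about 20 sweeps each at 5, 10, 20 and 40 Hz, including 4 s before the train and several seconds afterward. For inhibited units, divide firing during the train by baseline firing and subtract the result from one. Above all, time the return to baseline.

To fix the problem, rerun the task at the lowest rate that brings this score close to one with little delay in recovery. As little as 10 Hz (2 ms, 2 mW, 635 nm) can suffice, although this rests on sparse motor cortex data. Raise the rate if firing escapes between pulses, and change power or width if no rate works. Regions differ, with the superior colliculus needing around 20 Hz, so verify each separately.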